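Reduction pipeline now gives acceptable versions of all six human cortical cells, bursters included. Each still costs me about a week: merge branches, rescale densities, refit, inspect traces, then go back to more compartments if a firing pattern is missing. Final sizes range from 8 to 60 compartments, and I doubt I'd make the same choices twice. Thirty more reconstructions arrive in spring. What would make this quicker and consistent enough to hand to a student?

Turn your judgment calls into fixed acceptance tests, and have a script find the smallest model that passes. Different final sizes are fine if the same rule produces them.

1. Run one stimulus battery on every full model, covering subthreshold steps, firing rates, dendritic input and burst protocols.
2. Set tolerances from your six accepted cells. Reasonable starting points are 5% for input resistance, 10% for rheobase and firing rate, and matching spikes per burst.
3. Fix the merging rule, always keeping the soma, initial segment and any calcium hot zone separate. Merging can shorten active dendrites enough to lose a firing pattern, so your extra compartments may just be restoring distance. Test this on your 60-compartment cell: collapse it further and insert one long, thin, active compartment between soma and dendrites. Sweep its length both ways at that cell's axial resistivity, rescaling densities and checking every pattern. If that works, script it for all cells.
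4. Build versions with about 8, 16, 32 and 64 compartments in parallel, which removes the manual backtracking.
5. Fit passive properties first, then a few regional conductance multipliers, using BluePyOpt or similar with fixed budgets and recorded seeds. Include firing patterns in the objectives.
6. Select the smallest version that also passes on held-out stimuli, and generate a page of trace overlays.

Try Neuron_Reduce on your six first, since its impedance-based reduction may spare much of the refitting, though the bursters need checking. If runtime isn't tight, simply using about 60 compartments throughout saves the size search.

Before spring, have the student redo two cells, including a burster, from the written instructions alone. After that, only cells that fail at every size should come to you.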